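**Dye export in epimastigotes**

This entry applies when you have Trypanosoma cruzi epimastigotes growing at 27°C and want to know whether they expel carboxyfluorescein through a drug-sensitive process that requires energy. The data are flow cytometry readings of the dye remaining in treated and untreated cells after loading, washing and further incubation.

1. Assay at 37°C, because inhibitor shifts can be several times smaller at growth temperature and look negative.
2. Run a parallel 27°C set to represent the insect host and check your strain's response.
3. Use about 7.5 mM probenecid or 600 µM indomethacin throughout, since lower doses hide inhibition. To deplete energy, pretreat for one hour with 40 mM azide in glucose-free PBS.
4. Allow 30 minutes each for loading and efflux, then gate against matched controls, because temperature changes the baseline.
5. Confirm viability at 37°C, because damage distorts dye retention.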